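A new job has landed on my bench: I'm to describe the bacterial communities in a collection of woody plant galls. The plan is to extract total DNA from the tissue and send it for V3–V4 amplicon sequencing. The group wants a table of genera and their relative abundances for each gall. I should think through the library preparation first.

Most of this DNA will be plant. In grapevine galls, ordinary primers give almost nothing but host reads, while a reverse primer ending on a chloroplast mismatch removes nearly all the chloroplast, leaving mitochondria.

I'll look for that mismatch in my hosts and use non-proofreading Taq, since proofreading can clip it off. Other labs' outcomes are mixed, so I'll check SILVA coverage and compare both primers on three extracts and a blank. If chloroplast drops to almost nothing, the whole collection gets the new primer.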